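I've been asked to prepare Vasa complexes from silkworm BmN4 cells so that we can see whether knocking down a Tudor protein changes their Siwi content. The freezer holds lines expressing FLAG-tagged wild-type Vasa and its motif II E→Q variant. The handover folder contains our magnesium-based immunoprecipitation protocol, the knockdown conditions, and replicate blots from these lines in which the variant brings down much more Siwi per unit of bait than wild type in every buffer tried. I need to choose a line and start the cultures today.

I'll thaw the E→Q line and use it as the trap, following our existing protocol.

That mutation is a gamble when it is borrowed for a helicase in which nobody has checked partner recovery. It can stop hydrolysis and clamp RNA while weakening the very protein contact one wants. With such a bait, I would begin with wild type, try 1 mM EDTA without magnesium or ATP at lysis, and compare magnesium with and without nucleotide.

Here the bait is Vasa itself, and the folder already shows the mutant beating wild type for my partner in my cells, after correction for bait. That is the evidence a trap needs, so I have no reason to screen buffers again.

I'll process knockdown and control cultures together, with untagged cells to show background. I'll verify the knockdown, blot inputs and eluates, and divide recovered Siwi by recovered Vasa across independent replicates. The inputs will tell me whether any change simply reflects less Siwi in the cells.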